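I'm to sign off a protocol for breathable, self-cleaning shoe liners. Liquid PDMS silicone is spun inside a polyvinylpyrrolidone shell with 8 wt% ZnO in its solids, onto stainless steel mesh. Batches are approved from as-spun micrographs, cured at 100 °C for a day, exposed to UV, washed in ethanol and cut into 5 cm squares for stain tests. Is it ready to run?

Most people would ask whether the support survives a day's heating, but stainless steel is untroubled at 100 °C. What bothers me is that approval comes before the material has had to do its job. A thing can keep its looks after losing a more demanding ability, and then looks overcount the successes. Drug-treated Leishmania parasites can exclude a death stain and yet fail to regrow, since an intact membrane doesn't establish division.

Here the shell keeps the fibers looking right whatever is happening to the silicone. We would approve liners that can't breathe, and good stain removal wouldn't warn us.

ZnO in a shell around uncured silicone can leave an almost airtight film after washing, with barely more than 1 wt% retained. Disturbed crosslinking is one unproven explanation. I'll rewrite the protocol with a plain shell, the same cure and three ethanol rinses. Only then will the supported mat go into 0.1–0.35 mg/mL ZnO in isopropanol, for two hours at 365 nm and 5 mW/cm². Approval will depend on airflow through the rinsed, dried liners.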